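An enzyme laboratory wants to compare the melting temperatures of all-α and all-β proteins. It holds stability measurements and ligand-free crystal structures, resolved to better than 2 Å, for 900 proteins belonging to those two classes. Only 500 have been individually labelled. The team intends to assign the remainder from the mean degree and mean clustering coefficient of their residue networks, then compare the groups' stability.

Sweep the contact cutoff on the labelled proteins before assigning any others, and expect the best Cα networks near 5.5 Å.

**1. Why does the stability comparison depend on this distance?**

Conventional cutoffs of 7–8.5 Å make the classes overlap, and the resulting wrong labels can blur a real difference in melting temperature. The likely reason is that long links form triangles everywhere. Near 5.5 Å, residues two and three apart still close triangles in helices, whereas sheets close few. At 5.0 Å, degree drops to about 2–3, clustering nearly vanishes and the classes trade places.

**2. How should the labels be produced?**

First reserve whole families for testing, leaving hundreds of proteins for training. Build unweighted Cα networks, including sequence neighbours, every 0.1 Å from 5.0 to 6.0 Å and every 0.5 Å up to 8.5 Å.

Calculate k = 2E/N, where E counts links and N counts residues. Obtain C by averaging 2t/[d(d−1)] over residues, where d is degree and t counts links between that residue's neighbours. Use zero when d is below two.

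Fit a logistic regression on k and C for each cutoff, and select one using only training data. Report the width of the successful range and each class's accuracy on the reserved families. Then label the remaining proteins and compare temperatures, checking that the originally labelled subset tells a similar story.

**3. What if the successful range is uncomfortably narrow?**

Use complete heavy-atom coordinates and allow only these links:

- The residues are consecutive.
- A main-chain or side-chain donor and acceptor are within 3.8 Å.
- Two hydrophobic residues have side-chain carbons within 5.0 Å.
- Oppositely charged residues have side-chain nitrogen and oxygen within 6.0 Å.
- Disulfide sulfurs are within 2.2 Å.

Tune the hydrogen-bond distance first. Expect separation across roughly 3.4–5.0 Å, with all-α higher on both measures, and validate as before. Linking every heavy-atom contact will not achieve this. Neither construction can sort out mixed α+β or α/β folds, which overlap both classes.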